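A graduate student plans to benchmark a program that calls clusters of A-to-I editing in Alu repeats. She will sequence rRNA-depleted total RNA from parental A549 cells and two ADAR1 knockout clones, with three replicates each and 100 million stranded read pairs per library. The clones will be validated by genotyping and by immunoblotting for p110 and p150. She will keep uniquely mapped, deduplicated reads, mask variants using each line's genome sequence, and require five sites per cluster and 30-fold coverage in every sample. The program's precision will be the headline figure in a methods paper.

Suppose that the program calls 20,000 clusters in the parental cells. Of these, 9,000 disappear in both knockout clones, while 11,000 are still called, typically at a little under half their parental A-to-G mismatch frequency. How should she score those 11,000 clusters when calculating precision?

The tempting calculation treats every cluster that survives the knockout as false, giving a precision of 9,000 out of 20,000, or 45%. It requires that cells without ADAR1 have no A-to-I editing. But human cells have a second active enzyme, ADAR2, which can also edit paired Alu repeats, though results differ between labs on how much Alu editing it sustains without ADAR1. Genotyping and blots for p110 and p150 establish that ADAR1 is gone, and say nothing about ADAR2 in these clones.

Now consider what a false call should do. A mismatch caused by misalignment or sequencing error has no obvious reason to care about ADAR1, so its frequency should stay about the same. These frequencies fall by more than half, which suggests that much of the parental signal was real editing. A cluster can drop from 20% to 9% and still be called, and a score of present or absent throws that evidence away.

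Could something else explain the pattern? Genomic variants have been masked for each line, duplicates have been removed, and the coverage requirement stops clusters from vanishing merely because their transcripts are absent. Two validated clones make leftover ADAR1 or a clonal oddity unlikely. Misalignment is harder to exclude, since even uniquely mapped Alu reads can be misplaced, and expression changes could alter their share. However, that would hardly push thousands of clusters in the same direction.

It would be equally hasty to score all 11,000 as true. A typical decline can conceal a minority that do not move at all, and those could be either artifacts or ADAR2 targets. Moreover, ADAR1 normally does most Alu editing, so this is a lot of residual signal to attribute to ADAR2 without a test. We can be fairly sure that 45% understates precision, but much less sure by how much.

She should therefore score the 11,000 as unresolved, and treat 45% as an approximate lower bound. Because precision is her headline, she should resolve them by knocking out ADAR2 in both clones and sequencing with the same filters. Clusters whose mismatches fall to the background error rate then count as true, and those that persist without either enzyme count as false. Her precision is the 9,000 plus the newly confirmed clusters, divided by 20,000.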